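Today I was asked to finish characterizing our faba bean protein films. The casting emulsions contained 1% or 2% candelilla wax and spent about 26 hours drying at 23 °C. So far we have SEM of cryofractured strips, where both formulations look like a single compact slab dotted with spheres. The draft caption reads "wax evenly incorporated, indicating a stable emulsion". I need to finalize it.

What would look different if some wax had moved to the faces? Possibly nothing. A coated fracture mostly shows texture, and waxy and protein-rich regions can run together. The spheres cannot establish even incorporation, much less emulsion stability.

Above all, I need sections in which I can recognize wax. I'll put Sudan III in the melt, emulsify, and keep our 26-hour drying, since hurrying could change the answer. A spare vial will stand at 23 °C for at least that long to reveal creaming. Then I'll compare stained and wax-free cross-sections under differential interference contrast at around 200×. I must inspect the dish edge even if the vial creams upward, because wax can end up there too.

Both faces also need SEM, with several fields at 1000–2500× to catch patchy crusts. Gloss, contact angle and vapor permeability against the blank will only be supporting evidence.

Missed layering isn't widely documented, so I won't presume it. Colored bands would make these films partly stratified, while color throughout and matching surfaces would justify "dispersed". Meanwhile, my caption will say: "Globules are visible and no layers were resolved, but either surface may be enriched in wax."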